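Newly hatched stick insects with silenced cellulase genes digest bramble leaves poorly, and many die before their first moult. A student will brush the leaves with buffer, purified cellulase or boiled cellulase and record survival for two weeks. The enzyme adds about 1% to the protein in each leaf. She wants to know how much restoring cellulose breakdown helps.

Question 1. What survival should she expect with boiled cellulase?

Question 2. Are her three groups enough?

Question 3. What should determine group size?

Answer 1. She should plan for survival between buffer and active cellulase. These nymphs struggle to reach protein inside leaf cells, so even a trace on the surface can nourish them.

Answer 2. No. She should add albumin at the enzyme's mass. Albumin versus buffer estimates the protein benefit, while active versus boiled cellulase estimates catalysis.

Answer 3. The smallest gap that matters should determine it. Placing the boiled group midway halves the gap and roughly quadruples the nymphs needed. Evidence across species is thin, so she should pilot that assumption.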